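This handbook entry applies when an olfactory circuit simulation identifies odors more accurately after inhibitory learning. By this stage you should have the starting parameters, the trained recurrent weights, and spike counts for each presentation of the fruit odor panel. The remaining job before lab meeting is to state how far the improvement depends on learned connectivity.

1. Redraw weights from the starting distribution, because shuffling learned ones can under-inhibit strongly driven cells and exaggerate wiring's importance.
2. Multiply inhibition by the trained inhibition-to-excitation ratio divided by the starting ratio, so that only balance carries over.
3. Disable learning and confirm that spiking statistics resemble the trained circuit's, so that the comparison is fair.
4. Refit each decoder and score held-out presentations. If this control recovers nearly all the gain, balance suffices.
5. Repeat with more similar odors, because easy panels can hide wiring's contribution.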